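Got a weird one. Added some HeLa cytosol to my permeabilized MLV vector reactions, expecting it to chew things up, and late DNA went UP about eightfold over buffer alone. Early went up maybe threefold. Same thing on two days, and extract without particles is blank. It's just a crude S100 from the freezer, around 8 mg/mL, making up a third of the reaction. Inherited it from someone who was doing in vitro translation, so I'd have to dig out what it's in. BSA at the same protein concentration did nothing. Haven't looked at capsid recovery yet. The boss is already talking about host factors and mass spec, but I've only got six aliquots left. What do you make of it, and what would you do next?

The effect looks real, but my first bet is something small in the extract or its buffer. Translation extracts often carry DTT, potassium acetate and magnesium, and sometimes spermidine, ATP, GTP or EGTA. At a third of the reaction, those could change the chemistry considerably, especially ATP and free magnesium, which both affect MLV product length. BSA only excludes a generic protein effect.

Dig out the recipe and test that buffer alone first, since it costs no extract. If your mix lacks ribonucleotides, also try 6.7 mM neutralized ATP with 3.3 mM MgCl₂ and 40 µM IP6. Permeabilized MLV can need millimolar ATP or CTP to make long DNA, though your extract may carry too little to explain the gain. Then spend one aliquot comparing untreated extract, desalted extract, a 3 kDa filtrate, the last two recombined, and supernatant from extract heated at 95 °C for ten minutes. Rinse the filter first, match the volume equivalents, and include an RT inhibitor control. Snap freeze leftovers in single-use portions.

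If the buffer or filtrate works, try 0.5 mM spermidine, 2 mM DTT and ATP at the level the extract supplies, each individually, alongside a magnesium and dNTP titration. If activity survives desalting but not heating, a protein becomes likely. If it survives both, think about RNA or a heat-stable protein. Pellet parallel reactions and blot for p30, because the larger late gain could reflect either better core survival or better elongation. More p30 alone won't settle it, since stable cores can still make little DNA.

I'd hold off on mass spec until you have an active fraction, as crude S100 will return thousands of proteins. Start growing HeLa for a fresh batch now.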